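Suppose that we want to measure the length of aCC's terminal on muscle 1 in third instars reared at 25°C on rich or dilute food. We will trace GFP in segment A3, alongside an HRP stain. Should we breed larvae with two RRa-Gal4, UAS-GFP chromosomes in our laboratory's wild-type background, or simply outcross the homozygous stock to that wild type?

Both options rely on a label that may skip a subtype. This misleads when conclusions extend to the skipped cells, as when a tracer misses early-born mouse cortical neurons and they are assigned to the wrong class.

Such a gap may well occur here. One driver-GFP copy can show only aCC at this stage, whereas two add RP2 on muscles 2, 9 and 10. Reports are mixed, and the stained fillets will let you check which pattern you have.

Either pattern includes aCC, however, and RP2's visibility cannot change the length of aCC's terminal. Take the simple outcross, use it for both diets, and trace muscle 1.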